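Anyone using Rbp4:Cre would assume that they were altering layer V of the cortex. I read that it also acts in the liver, so switching on a growth signal enlarges that organ, possibly explaining sluggishness that one would blame on the brain.

Ki-67 staining in dog mast cell tumours is similar. Software takes brown nuclei for dividing tumour cells, although inflammatory and supporting cells stain too. Both labels cover more than their users intend.

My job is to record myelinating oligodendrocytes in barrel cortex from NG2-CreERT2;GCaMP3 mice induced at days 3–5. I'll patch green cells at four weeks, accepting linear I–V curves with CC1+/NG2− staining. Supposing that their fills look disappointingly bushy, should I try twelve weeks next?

My criteria overreach as well. Their equivalent of the liver or the inflammatory cell is the differentiating oligodendrocyte, which qualifies before making any myelin. I'd be assigning its physiology to mature cells.

Unlike those cases, though, my real target is also hard to see. GCaMP3 fades with maturation here, for unknown reasons, so even at twelve weeks the visible qualifiers will most likely lack myelin basic protein (MBP). Neither waiting nor stricter scoring is likely to supply the missing cells.

Next I should stain fixed sections for MBP and amplify with anti-GFP. Myelinating cells that emerge only with amplification would point to biased selection. To record them, I'll use a reporter verified to remain bright, and confirm that biocytin-filled processes join MBP-positive sheaths.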